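A neuroanatomist might assume that tracer injected into a descending pathway marks every cortical neuron using it. In young mice, small injections miss the earliest-born group. Assigning all unmarked cells to another class can then reverse the apparent order in which the classes arise.

Cell biologists similarly trust one marker to vouch for three or more premixed plasmids. For unknown reasons, many marked cells fail to express the full set, so output per fully expressing cell is underestimated. Both groups have presumed a coverage that they never counted.

**Exercise**

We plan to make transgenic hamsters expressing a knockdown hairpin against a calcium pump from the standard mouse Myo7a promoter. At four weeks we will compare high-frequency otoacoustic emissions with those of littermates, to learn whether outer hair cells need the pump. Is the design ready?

**Solution**

Not yet. It treats a tool as acting throughout a population, although any members left untouched will keep working and hide its effect. The promoter corresponds to the tracer or plasmid mixture, and basal outer hair cells, which serve high frequencies, may be the ones missed. Normal emissions could wrongly make the pump look dispensable.

In mice, this fragment copies the canonical isoform alone. It is strong in inner hair cells, weak in apical outer cells and essentially silent in basal ones, which probably make MYO7A from a different start. Hamsters may behave alike, so replace it, with Pou4f3 or Myo15 elements as candidates. At four weeks, stain for the pump and score inner and outer cells separately in all three turns. Interpret emissions only if nearly all basal outer cells show knockdown.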